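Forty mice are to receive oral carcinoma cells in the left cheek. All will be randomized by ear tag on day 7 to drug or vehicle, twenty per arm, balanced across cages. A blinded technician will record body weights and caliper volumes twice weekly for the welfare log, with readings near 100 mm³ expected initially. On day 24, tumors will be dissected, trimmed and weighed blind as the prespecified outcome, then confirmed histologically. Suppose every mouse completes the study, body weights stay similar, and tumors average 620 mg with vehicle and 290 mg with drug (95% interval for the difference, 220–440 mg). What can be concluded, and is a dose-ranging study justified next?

The difference between 620 and 290 mg is 330 mg, a reduction of about 53%, and even the low end of the interval is roughly a third of the vehicle mean. That is a substantial effect if the measurement and comparison are sound.

My first hesitation is the cheek. Caliper volume formulas suit roughly ellipsoidal lumps under loose flank skin, whereas a cheek tumor can grow inward, and the reading can include muscle and other normal tissue. That could distort a growth curve. Here, however, the calipers only feed the welfare log. Allocation is by ear tag randomization, and the outcome is dissected mass, so neither depends on that geometry. Caliper error could have mattered by prompting selective early removal, but every mouse finished.

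Weighing has its own weakness, since an invasive tumor may lack a clean boundary. Blind trimming prevents the operator from favoring an arm, and histology confirms that the material is tumor. Differences in fluid or stroma could contribute to mass, so I would not translate the result directly into a percentage of cancer cells killed, but that does not undermine the finding of smaller tumors.

Oral tumors can also impair feeding, and a drug that makes mice eat less can slow growth nonspecifically. Similar body weights argue against that explanation, although they do not establish safety in general. Unequal starting tumors are an unlikely cause with twenty randomized animals per arm, and chance imbalance is already reflected in the interval. Balancing across cages keeps housing from masquerading as treatment, while prespecifying the endpoint removes the worry that the best-looking measure was chosen afterward.

I conclude that this regimen, begun after day 7 randomization, reduced day 24 tumor mass by about half in this model. The result does not by itself show regression, longer survival or a mechanism, and none of those is needed to ask how the effect varies with dose. A dose-ranging study is justified, and I would proceed using the same blinded endpoint.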